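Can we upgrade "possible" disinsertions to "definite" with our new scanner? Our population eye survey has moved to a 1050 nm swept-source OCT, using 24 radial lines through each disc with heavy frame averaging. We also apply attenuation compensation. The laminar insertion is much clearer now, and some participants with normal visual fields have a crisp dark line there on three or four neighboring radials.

Not yet. Ask the manufacturer whether the scanner has polarization-diversity detection, because a swept source does not guarantee it. With a single channel, polarization changes caused by scleral birefringence can black out intact tissue along several radials. Neither averaging nor attenuation conversion repairs that.

If your images already sum the intensities of two orthogonal channels, grade normally. Otherwise, bring the flagged participants to an instrument that records both, and collect dense volumes with the reference powers matched.

Use the complex outputs to make a conventional-looking image, |E1 + E2|², and a polarization-independent one, |E1|² + |E2|². Identify the original line in the former before switching, since moving from radials to a raster makes it easy to pick the wrong slice. If tissue appears when you switch, the line was artifactual. If it stays dark and nothing shadows it, disinsertion is supported. Cross-check both en face images.

Where that is impractical, keep "possible" and state that birefringence artifact was not excluded. How often this happens is poorly known and may depend on the scanner.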